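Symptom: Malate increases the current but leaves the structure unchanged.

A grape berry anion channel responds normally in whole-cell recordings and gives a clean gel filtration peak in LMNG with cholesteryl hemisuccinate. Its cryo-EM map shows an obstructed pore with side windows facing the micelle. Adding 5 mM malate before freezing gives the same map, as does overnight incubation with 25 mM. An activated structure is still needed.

Possible cause: Cholesteryl hemisuccinate (CHS) accumulates in micelles and can enter the windows, placing its succinate on malate-binding arginines despite excess ligand. This may trap lipid-plugged states.

Remedy: Make a fresh preparation, leaving CHS out of every buffer, including the extraction buffer. Hold everything else constant and image it with and without malate. Sort particles by pore and lipid density with no symmetry imposed, because consensus maps can hide an unplugged minority. This mechanism has support from just one channel. If the classes stay the same, investigate bilayers and voltage.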